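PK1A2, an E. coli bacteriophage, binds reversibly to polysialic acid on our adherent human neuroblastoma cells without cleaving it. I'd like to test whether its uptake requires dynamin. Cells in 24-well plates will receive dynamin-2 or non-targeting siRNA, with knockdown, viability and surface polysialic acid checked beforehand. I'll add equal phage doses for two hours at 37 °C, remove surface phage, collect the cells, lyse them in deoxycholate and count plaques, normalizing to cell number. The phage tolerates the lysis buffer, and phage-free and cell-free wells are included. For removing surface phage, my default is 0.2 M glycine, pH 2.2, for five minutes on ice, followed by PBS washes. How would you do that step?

I need each plaque to represent a phage that was inside a cell. If uptake requires dynamin, knockdown should lower the count. Surface phage that survive stripping would also form plaques, and with equal surface polysialic acid they would add a similar background to both groups. If only a small fraction enters, that background could hide even a strong dependence.

The listed checks cover knockdown, viability, receptor abundance and lysis. Cell-free wells cover sticking to plastic, but none of these shows that phage come off cells.

Would glycine do it? It has to either detach the phage or irreversibly inactivate them. Low pH releases many protein ligands, but a phage holds a long, repetitive sugar through several tailspikes at once. Protonating the sugar might loosen that grip, yet acid could also leave particles aggregated on the cell, and I have no facts on their survival. Five minutes at pH 2.2 also risks injuring or lifting the cells, perhaps unequally after knockdown. So I can't assume that acid-resistant means internal.

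What I do know is that binding is reversible and leaves the receptor intact. Excess free polysialic acid should therefore capture tailspikes as they let go and prevent rebinding, at neutral pH and without reaching internalized phage. An endosialidase could remove the receptor instead, but carryover could attack the capsule that the phage needs on the plating bacteria. Free polymer isn't catalytic, and washing and dilution should remove it. My remaining concern is that multivalent binding may reverse slowly in the cold, which I can test directly.

I'd replace the glycine with excess free polysialic acid (colominic acid) in cold neutral buffer, starting at about 1 mg/mL for 30–60 minutes, followed by gentle PBS washes. For both siRNAs, I'd include wells given phage only on ice and stripped identically, using them to adjust the competition until their counts are a small fraction of those at 37 °C.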